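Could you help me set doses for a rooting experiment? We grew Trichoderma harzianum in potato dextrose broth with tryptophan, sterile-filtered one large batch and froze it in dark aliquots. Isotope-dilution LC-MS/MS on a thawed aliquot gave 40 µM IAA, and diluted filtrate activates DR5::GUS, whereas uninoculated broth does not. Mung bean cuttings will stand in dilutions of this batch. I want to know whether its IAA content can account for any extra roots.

Use the measured 40 µM to set your doses. Broth values become doubtful when they are used to explain what a live fungus does on dilute plant medium, where it may make no detectable IAA. Your cuttings will receive the very filtrate you analysed, with its IAA identified and its activity confirmed, so an ordinary matched dose comparison is appropriate.

Dilute the filtrate 4-fold, 12-fold and 40-fold to give 10, about 3.3, and 1 µM IAA. For each level, prepare equally diluted uninoculated tryptophan broth, both alone and with pure IAA at the matching concentration. Add a water control, and keep pH and solvent equal throughout.

Assign uniform cuttings at random to separate foil-wrapped vials. Treat them for 24 hours, transfer them to water, and count roots after about a week without knowing the treatments.

Compare the dose curves and their confidence intervals. If filtrate and pure IAA improve rooting to a closely similar extent, IAA is sufficient to explain the effect. A clear gap suggests that other components contribute or interfere.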